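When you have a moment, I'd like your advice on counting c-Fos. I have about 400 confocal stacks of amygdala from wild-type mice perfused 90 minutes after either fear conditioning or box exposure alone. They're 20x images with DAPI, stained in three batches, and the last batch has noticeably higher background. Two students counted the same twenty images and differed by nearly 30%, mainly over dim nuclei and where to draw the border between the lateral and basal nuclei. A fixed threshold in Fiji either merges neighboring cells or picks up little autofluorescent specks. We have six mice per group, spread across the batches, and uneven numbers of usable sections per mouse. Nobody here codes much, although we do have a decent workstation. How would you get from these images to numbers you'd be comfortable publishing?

I'd use QuPath with the StarDist or Cellpose extension to outline nuclei, then train a classifier to call them positive or negative. These separate touching cells much better than thresholding and need little more than editing a supplied script. QuPath's built-in cell detection is a reasonable option with no scripting.

Blind the filenames first. Draw regions on DAPI with c-Fos hidden, using an atlas and matched rostrocaudal levels. If the lateral and basal border isn't reproducible, make the combined region your primary measure. Analyze a single plane or thin projection at a consistent depth, because full projections merge cells.

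Detect nuclei on DAPI and measure c-Fos inside them, which, with a size filter, removes most specks. Subtract local background and have the students agree on examples of dim positives before training on all three batches. If the last batch still misbehaves, use one rule scaled to background, such as three standard deviations above it, applied identically to both groups.

Validate on about twenty fresh images spanning batches and groups, against consensus hand counts. Aim for precision and recall around 90%, with similar errors in each group, then lock the settings and run everything, spot-checking overlays. If validation fails, have one blinded person count a systematic sample using written rules.

For each mouse and region, divide total positive cells by total area sampled, ideally from at least three sections. That handles the uneven sampling and keeps your n at six per group. Fit a two-way ANOVA with group and batch, and plot every mouse, marked by batch. Finally, repeat with a somewhat stricter and looser cutoff. If the conclusion holds, the argument over dim nuclei no longer matters.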